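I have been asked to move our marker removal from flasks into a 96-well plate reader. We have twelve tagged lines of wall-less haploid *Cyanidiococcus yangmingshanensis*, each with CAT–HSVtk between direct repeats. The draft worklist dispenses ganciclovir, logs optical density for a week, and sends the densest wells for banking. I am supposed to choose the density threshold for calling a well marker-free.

Any threshold on that worklist would bank cells that still have the cassette. Ganciclovir works in *Galdieria*, but it slows these *Cyanidiococcus* carriers only a little, and putting them in wells will not fix that.

So I am changing the drug to 5-fluoro-2′-deoxyuridine (5-FdU), at 10 µg/mL in MA without chloramphenicol. HSVtk turns it into a thymidylate synthase inhibitor. Every line, plus wild type, gets treated and untreated wells. Since that dose rests on one background, I will also try 5 and 20 µg/mL.

The scoring has to change too. On day 7, a good result is mostly dead carriers beside living wild type. The software must keep those apparently empty wells, because recombinants should emerge around day 21. Three warm weeks means I need to control evaporation.

Even late growth only nominates a well. I will clone from it, run flanking and cassette-specific PCR, and check that chloramphenicol sensitivity is back, since the reader cannot distinguish excision from an HSVtk mutation.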